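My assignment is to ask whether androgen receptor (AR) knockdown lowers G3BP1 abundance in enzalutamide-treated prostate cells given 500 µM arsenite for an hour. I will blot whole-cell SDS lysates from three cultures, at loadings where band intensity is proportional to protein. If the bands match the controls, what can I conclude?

Granule-bound protein might be lost in a pellet, but I am loading whole lysates.

A null result under heavy stress makes me pause, because outputs that level off conceal losses. Signalling by the receptor US28 survives severe depletion, probably through downstream saturation. Granule counts similarly miss AR's role above 100 µM arsenite. Its knockdown shows as a lag at 30–60 minutes, gone by 75, when enzalutamide sensitizes cells to an otherwise ineffective 20 µM.

Such concealment needs a plateau between the quantity of interest and the reading. Mine has none, since half as much G3BP1 would give half the band. I will run the blot as planned and normalise to total protein. Matching bands would mean that knockdown leaves G3BP1 abundance unchanged under this treatment, within the precision of my replicates.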